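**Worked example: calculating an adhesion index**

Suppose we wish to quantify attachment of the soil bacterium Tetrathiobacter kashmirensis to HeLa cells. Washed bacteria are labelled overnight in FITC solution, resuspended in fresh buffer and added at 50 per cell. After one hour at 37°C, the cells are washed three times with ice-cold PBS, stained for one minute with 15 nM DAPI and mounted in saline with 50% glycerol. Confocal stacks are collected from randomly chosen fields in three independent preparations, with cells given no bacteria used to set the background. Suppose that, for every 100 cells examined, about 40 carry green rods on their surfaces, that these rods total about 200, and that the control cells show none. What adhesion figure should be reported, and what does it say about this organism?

Let's follow the bacteria and their label. For every 100 HeLa cells we add 5,000 bacteria and finally see 200 attached, or about 4% of the input. The rest stay in suspension, settle elsewhere or leave in the washes.

First, where could the dye go? FITC binds covalently to amines, so most of what has reacted stays on the bacteria. Leftover free dye could stain the HeLa cells, but that would give a diffuse glow rather than distinct rods. The control cells show no such rods of their own, and the confocal stacks place ours on the cell surface.

Next, could we simply be counting bacteria that were never washed away? If each wash leaves roughly a tenth of the liquid, three washes leave about five free bacteria from the 5,000, against 200 observed. We would need about a third left behind every time to explain the count. Settled bacteria clear less efficiently than this ideal, so some background is possible, but rods that stay on cells through washing, staining and mounting are attached in the sense this assay measures.

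Finally, could labelling have made them sticky? Overnight FITC treatment modifies surface proteins and could shift the number, but it is not a cross-linker, and it adds negative charge to bacteria approaching a negatively charged cell. We have no particular reason to think it created the attachment. A similarly labelled non-adherent strain would be needed if we wanted to claim unusually strong binding.

We report an adhesion index of about 2 bacteria per cell (200 per 100 cells), with 40% of cells carrying bacteria and about 5 per positive cell, at 50 bacteria per cell for one hour. T. kashmirensis shows modest, wash-resistant attachment to HeLa cells under these conditions. That alone does not establish a specific receptor, invasion or pathogenicity.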